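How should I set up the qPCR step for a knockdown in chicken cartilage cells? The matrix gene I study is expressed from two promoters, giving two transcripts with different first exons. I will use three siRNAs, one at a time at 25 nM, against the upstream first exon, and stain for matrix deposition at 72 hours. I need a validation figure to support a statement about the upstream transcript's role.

Build the figure around both transcripts. An upstream-only assay leaves you assuming that the downstream one stays at baseline. That assumption can fail in cultured mammary epithelial cells, where untargeted isoforms can move in either direction, generally less than the target. Only measurement will tell whether your cartilage cells do likewise.

Design one primer pair for each first exon's junction and a third within shared exons, and check their efficiencies. Collect RNA at 72 hours from each 25 nM siRNA treatment, a matched non-targeting treatment and a mock. Transfect on three independent occasions and run three wells per assay.

For each assay, subtract the reference gene's Ct to get ΔCt, then subtract the non-targeting ΔCt to get ΔΔCt. With efficiencies near 100%, relative expression is 2^(−ΔΔCt). Plot all three assays separately for every siRNA.

Claim selective mRNA knockdown if the downstream transcript stays within control variation, and whole-gene knockdown if it falls equally. If it climbs or falls less, report the skew as a possible contributor to any staining change.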